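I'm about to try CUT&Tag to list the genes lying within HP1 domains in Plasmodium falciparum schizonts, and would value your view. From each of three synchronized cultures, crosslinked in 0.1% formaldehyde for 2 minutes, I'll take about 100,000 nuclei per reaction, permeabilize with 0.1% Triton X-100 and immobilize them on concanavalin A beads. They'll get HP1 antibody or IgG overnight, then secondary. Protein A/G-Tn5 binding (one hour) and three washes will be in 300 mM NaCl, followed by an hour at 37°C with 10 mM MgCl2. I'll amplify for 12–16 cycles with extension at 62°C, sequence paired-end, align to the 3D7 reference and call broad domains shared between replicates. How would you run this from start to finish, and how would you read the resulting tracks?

The obvious reading is that broad blocks of HP1 signal mark heterochromatin, and the genes beneath them are your list. I'd expect subtelomeric blocks and internal islands covering var, rifin and stevor genes, plus isolated loci such as ap2-g, totalling roughly 400 genes.

Could base composition fake that? The genome is about 80% AT, and heterochromatin is somewhat richer in GC, so Tn5 and PCR could favour it. But they would have to generate strong blocks spanning tens of kilobases while sparing housekeeping exons of similar composition. Your salt washes suppress untethered Tn5, the 62°C extension preserves AT-rich fragments, and IgG undergoes the same chemistry. I'd expect ripples within domains, far smaller than the contrast across their edges.

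So I'd run it as written. Release the parasites with saponin, quench the fixation, count the nuclei and keep the beads wet. After tagmentation, stop with EDTA, digest with SDS and proteinase K, purify, and use the fewest cycles that give a library. A few million read pairs per sample is ample. Trim adapters, align, flag poorly mappable paralogues and call broad domains against IgG, whose libraries may be sparse. Keep domains shared across cultures and intersect them with the annotation, listing partly covered genes separately.

The straightforward reading holds: reproducible blocks standing well above IgG are HP1 domains.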